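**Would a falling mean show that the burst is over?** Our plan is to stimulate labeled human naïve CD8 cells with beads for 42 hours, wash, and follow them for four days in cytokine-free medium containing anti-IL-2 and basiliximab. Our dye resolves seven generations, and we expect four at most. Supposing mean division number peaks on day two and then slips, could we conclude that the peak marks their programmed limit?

**Accepted answer:** Most people would first suspect dye fading into background, but seven resolvable generations leave you ample room.

Look instead at how long the cells must last without something they depend on. In a shrinking population, an average can move simply because its membership changes.

Cells cannot undo divisions, so a decline would point to noisy counts or greater losses among the more divided cells. Without IL-2, yours will be dying. Those losses could conceal continuing division, making the burst look shorter and smaller than it is. You couldn't tell from that curve.

For a trustworthy limit, put 31.6 U/mL recombinant IL-2 in with the antibodies (MQ1-17H12 at 5 µg/mL, basiliximab at 1 µg/mL). That is roughly a threefold excess over their neutralizing capacity, but with CD25 blocked, naïve cells survive better and divide essentially no further. Retain your original condition as a control. Division should agree while both cultures have enough cells, and Myc, which regulates how long division continues, should fall similarly in each. Once those checks pass, read the maximum from the IL-2-supplemented curve.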